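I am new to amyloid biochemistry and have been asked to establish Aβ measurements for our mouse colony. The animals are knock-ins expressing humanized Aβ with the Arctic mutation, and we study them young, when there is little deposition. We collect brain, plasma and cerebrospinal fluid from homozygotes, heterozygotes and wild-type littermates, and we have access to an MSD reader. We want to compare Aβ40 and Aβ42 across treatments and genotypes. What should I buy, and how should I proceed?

If the budget covers a single kit, get the V-PLEX panel with 4G8 detection. Many people would pick 6E10, since the Arctic change sits where 4G8 binds. Yet the 4G8 panel is reported to be more sensitive in young homozygous brain. A changed residue need not prevent binding, and background, accessibility and peptide forms all contribute. You also need an antibody that recognizes mouse Aβ for your wild-type controls, which 4G8 does.

Support for this ranking is sparse, so test both kits if possible.

1. Prepare brain homogenates in Tris-buffered saline and centrifuge for one hour at 100,000 g. Keep the soluble fraction and give the pellet three hours in 5 M guanidine.
2. Pool representative homozygote extracts by fraction and load identical aliquots on each kit. Standard curves alone cannot show which works better in tissue.
3. For 4G8, begin with soluble extract neat, guanidine extract at 1:20, plasma at 1:4 and cerebrospinal fluid near 1:25. Titrate onward, going further for any plaque-rich tissue.
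4. Give the standards the same guanidine concentration as the samples, which is 250 mM at 1:20.
5. For each peptide separately, find the greatest dilution that remains quantifiable with satisfactory linearity and spike recovery. Choose the kit on that basis.
6. Present concentrations together with Aβ42/Aβ40. A detection factor shared by both peptides drops out of the ratio, and it should also drop out of treatment fold changes within homozygotes. It may persist in heterozygotes, which contain both mouse and mutant peptides.
7. Use matching synthetic Arctic and mouse peptides to calibrate absolute comparisons between genotypes. Otherwise, a lower knock-in reading could mean either altered cleavage or weaker binding.

Repeat the kit comparison whenever the mutation, age, extraction or platform changes, and do not use it to choose antibodies for blots or staining.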